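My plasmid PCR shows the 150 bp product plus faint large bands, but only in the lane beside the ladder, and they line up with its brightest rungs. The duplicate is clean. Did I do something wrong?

Your PCR is almost certainly fine. A little ladder has spilled into the neighbouring well, which explains why only its brightest rungs show and why the duplicate is clean. If your no-template control is blank, you can carry on without repeating the reaction.

For a tidier gel next time:

- Leave an empty lane beside the ladder, and load the ladder last with a fresh tip.
- Load less ladder, usually 3 to 5 µL, and dispense slowly without pushing an air bubble into the well.
- Let the gel set fully and lift the comb gently, since a torn wall lets neighbouring wells leak.

If you need proof or a clean picture, rerun the leftover reaction a few lanes away from the ladder. The large bands should disappear. If they persist, ladder may have got into that tube on a reused tip, so use the duplicate for any downstream work.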